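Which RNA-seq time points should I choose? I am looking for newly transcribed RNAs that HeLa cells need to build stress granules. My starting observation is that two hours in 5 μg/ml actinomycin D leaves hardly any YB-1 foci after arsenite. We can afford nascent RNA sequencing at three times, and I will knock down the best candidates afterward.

Two hours of actinomycin D can move nuclear HuR and TIA-1 into the cytoplasm, so your missing foci need not imply a missing transcript. C16 pretreatment (5 μM, one hour) causes similar relocation and suppresses granules despite undiminished eIF2α phosphorylation. A drug's nominal target is a poor guide here.

Before sequencing, measure phospho-eIF2α and each cell's mean nuclear/mean cytoplasmic HuR intensity, with and without arsenite. Vary actinomycin dose and duration. If granules vanish only where that ratio falls below vehicle, your screen's premise remains unsupported. This association comes from one rat line and does not prove causation.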